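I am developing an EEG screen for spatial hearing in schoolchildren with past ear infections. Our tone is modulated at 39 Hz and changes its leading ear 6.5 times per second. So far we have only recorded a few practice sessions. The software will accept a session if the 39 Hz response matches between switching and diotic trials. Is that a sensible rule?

Move the modulation to 78 Hz first, keeping your switch rate. The switching response has a sixth harmonic at exactly 39 Hz, which may enlarge that peak even though isolated phase changes suppress it. Your rule could therefore fail good sessions. By 78 Hz, the harmonics should be much weaker.

Support for this is limited and comes from adults, so inspect 71.5 and 84.5 Hz in your children. If switching adds peaks there comparable to the difference between conditions at 78 Hz, accept sessions on nonharmonic noise and artifact counts instead.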